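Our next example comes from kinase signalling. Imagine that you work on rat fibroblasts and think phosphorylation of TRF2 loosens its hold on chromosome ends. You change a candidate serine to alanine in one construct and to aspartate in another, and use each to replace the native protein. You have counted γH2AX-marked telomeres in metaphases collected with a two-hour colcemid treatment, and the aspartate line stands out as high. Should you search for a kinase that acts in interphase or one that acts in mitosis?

You cannot choose yet. A two-hour collection reports earlier damage only when mitotic telomeres hold out for their customary four hours or so. Your aspartate might remove that waiting period, in which case the foci could have formed while the cells sat in colcemid.

So go back to cultures that have never seen the drug and count damaged telomeres in interphase nuclei. Include both mutants, the wild-type rescue, the knockdown and the control. The knockdown must show damage that the rescue prevents, or an absence of foci tells you nothing. Subtract the rescue's average from each mutant's average, comparing nuclei with nuclei and spreads with spreads.

Extra foci in both preparations leave inheritance open. Extra foci only in the spreads indicate that mitotic deprotection has sped up, making mitosis the sensible place to start looking. An opposite effect from alanine would support phosphorylation, whereas matching defects might just mean that the serine tolerates neither replacement.

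The evidence for a shortened delay comes from human fibroblasts expressing introduced TRF2, so let your own rat nuclei decide.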